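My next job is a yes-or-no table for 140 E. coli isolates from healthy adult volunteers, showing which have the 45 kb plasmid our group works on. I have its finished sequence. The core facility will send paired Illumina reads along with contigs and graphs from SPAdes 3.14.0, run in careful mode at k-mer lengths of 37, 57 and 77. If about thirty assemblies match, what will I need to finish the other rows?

The usual approach would be to search contigs and graph and write "no" when both are empty, but SPAdes can drop a complete E. coli plasmid from both while the reads still suffice to reconstruct it. Since the graph is the source of the contigs, I would be counting the same evidence twice. At the facility's settings, around one plasmid in twenty-five goes missing across diverse E. coli. The mechanism is unsettled, but returning to the reads helps whichever analysis step is at fault.

So those rows start as unresolved, and the read files are what I need most.

First I'll clip adapters and quality-trim at Phred 20. Then I'll run plasmidSPAdes with default settings on each isolate's paired reads. I expect that to bring back about half of whatever plasmids the standard assembly dropped.

Next I'll take each bin, meaning the contigs predicted to belong to one plasmid, and align it to our sequence with QUAST. Recall will be aligned length divided by 45 kb, and precision will be aligned length divided by the bin's length. I can't rely on recall alone, as bins often pick up pieces of chromosome. I'll compute F1 as twice their product divided by their sum, and count 0.95 or higher as a correct reconstruction.

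Those isolates get a "yes", as do all the original matches. I'm keeping both sets because plasmidSPAdes overlooks other plasmids.

A failed reconstruction doesn't settle a row, so I'll map the leftover isolates' reads to our plasmid. Almost complete coverage that takes in its specific regions earns "likely present". A plasmid lost in culture or extraction would never have reached these files, so the table needs a more exact label than "no". Where chromosomal depth is good and the specific regions have no coverage, I'll enter "not detected in the reads".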